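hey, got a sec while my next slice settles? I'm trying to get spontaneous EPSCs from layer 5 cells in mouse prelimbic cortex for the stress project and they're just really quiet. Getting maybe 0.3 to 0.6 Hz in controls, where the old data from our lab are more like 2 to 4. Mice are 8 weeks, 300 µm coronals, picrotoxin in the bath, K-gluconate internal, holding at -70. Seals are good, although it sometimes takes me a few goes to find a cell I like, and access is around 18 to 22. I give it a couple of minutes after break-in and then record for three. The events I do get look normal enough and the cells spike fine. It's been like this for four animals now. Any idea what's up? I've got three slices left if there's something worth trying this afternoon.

My first bet is a difference from the old recording conditions, especially temperature, since a cool bath can cut the rate severalfold. Measure it beside the slice, and check the old ACSF recipe, as less potassium or calcium, or more magnesium, also quietens things.

On the next slice, record your usual three minutes, then, if the bath is cool, warm it to 32 to 34 °C and record the same cell again. Keep well-gassed ACSF flowing at 2 to 3 mL/min.

Next I'd suspect slice health or cut dendrites, particularly if you're hunting for cells, because a neuron can spike well after losing many inputs. On slice two, go 50 to 100 µm deep and pick cells whose apical dendrite you can follow towards the midline. Give them five minutes after break-in. Layer 5 subtypes differ too, so match the old cells' size and sag if you can.

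You could also be missing small events. Run an old file through your current analysis and compare noise, aiming for under about 3 pA RMS. If it also comes out near 0.5 Hz, your detection is the problem.

Use the last slice to repeat whatever helped. If nothing does, try NMDG recovery and have a labmate cut the next animal. Settle the conditions before adding stressed mice, and keep these four separate if you change anything.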